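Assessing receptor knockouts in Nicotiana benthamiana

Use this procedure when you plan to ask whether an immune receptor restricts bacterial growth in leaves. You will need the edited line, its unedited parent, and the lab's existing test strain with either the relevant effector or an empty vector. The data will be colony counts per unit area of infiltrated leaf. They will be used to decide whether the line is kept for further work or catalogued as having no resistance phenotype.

Do not catalogue a line as having no phenotype after testing at a single temperature. A needed gene can be hidden that way. In Arabidopsis Col-0, an RPS4 knockout infiltrated with DC3000(avrRps4) looks fully resistant at 22°C, where SNC1 provides part of a backup, and is fully susceptible at 24°C.

1. Choose your usual temperature and a warmer one at which the parent still resists. This is the first comparison to try. Confirm the parent's resistance, because too much warmth can remove it and leave nothing to measure.
2. Grow and infect both lines at each temperature, with humidity and light matched, so that only temperature differs.
3. Give each line both strains. The empty vector shows how well bacteria grow without the effector.
4. Count at infiltration and on later sampling days. Calculate protection = log count with empty vector − log count with effector, so that each line has its own baseline.

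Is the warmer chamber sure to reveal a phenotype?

No. The shift isn't established for other receptors, it is absent in the Arabidopsis accession Ws-0, and even the Col-0 results differ between labs. This comparison is how you check your own material.

5. Repeat with the chambers' temperatures exchanged, so that a chamber difference is not credited to warmth.
6. Examine the parent first. If it lacks protection, lower the temperature or troubleshoot, because the knockout cannot be judged against it.
7. If the knockout remains fully protected at both settings, record that a backup may work at both or the gene may have no role. To test a suspected backup, include its single mutant and the double mutant.
8. Record temperature and genetic background with every result, since either can matter. If protection is lost equally, continue at either setting. If more is lost at the warmer one, report both and measure the receptor's contribution there.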